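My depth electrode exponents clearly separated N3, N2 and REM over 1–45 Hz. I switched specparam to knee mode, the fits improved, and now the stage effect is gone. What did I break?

Probably nothing. In fixed mode the exponent summarizes the slope across all of 1 to 45 Hz, while in knee mode it describes the slope above the bend. Intracranially, that upper slope tends to be similar in N2, N3 and REM while the bend moves. A lower knee puts more of the range on the falling portion, steepening the fixed fit, so your effect has most likely moved into the knee.

To check this in your patients, overlay the stage-average spectra on log-log axes for a few channels, and plot the fitted parameters by stage to separate three possibilities:

- If the bend shifts while the high-frequency slopes stay parallel, make knee frequency your primary outcome. Convert the knee to hertz as knee ** (1 / exponent), since the raw parameter isn't a frequency, and test its logarithm across stages. I'd expect it to be clearly lowest in N3, with N2 and REM harder to separate. Report both exponents alongside it, and describe a knee shift without inferring altered excitation-inhibition balance.

- If the exponents have become much noisier, with knees that are negative or outside the fitted range, the two parameters are trading off. This is especially likely in N3, where the bend may lie near or below 1 Hz. Fit spectra averaged over several minutes per channel and stage, and extend the upper limit if line noise and the noise floor permit.

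- If delta or spindle peaks disappear from the model in knee mode, the knee may be absorbing oscillatory power, or fixed mode may have invented peaks to cover the bend. Compare both modes' peak fits against the spectrum, and try widths of 1 to 8 Hz with at most four peaks.

Better fit alone doesn't settle the choice, because an extra parameter almost always improves it. Look for lower BIC within each stage, the disappearance of systematic curvature in the residuals, and knees that agree between odd and even epochs.

If the knees remain unstable, use fixed mode for every stage and report it as the overall 1 to 45 Hz slope. That remains a valid stage marker, though it can't by itself show that the high-frequency exponent changed. You can add a 30 to 45 Hz fit, but don't expect the knee-mode exponent to follow its stage ordering either.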